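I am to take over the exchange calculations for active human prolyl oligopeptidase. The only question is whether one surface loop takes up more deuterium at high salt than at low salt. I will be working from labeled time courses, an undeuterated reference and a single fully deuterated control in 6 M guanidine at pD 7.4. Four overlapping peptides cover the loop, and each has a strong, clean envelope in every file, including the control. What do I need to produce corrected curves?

Ordinarily I would normalize to the one denatured control, and the weakness of that with this enzyme is that certain proline- and alanine-containing peptides disappear in near-neutral guanidine. If I needed one of those, I would have no denominator for it. I would then make controls with and without an active-site inhibitor and check both against the undeuterated reference.

But all four of my loop peptides are strong and clean in the control. Each is corrected with its own fully deuterated mass, so losses elsewhere in the protein never enter my arithmetic, whatever causes them.

For each peptide, I need the undeuterated centroid m0, the control centroid mFD and the labeled centroid mt. I will calculate (mt − m0)/(mFD − m0) at every time point, plot the two salt conditions together, and see whether the overlapping peptides agree about any difference.

A second tube would supply no number that this question lacks. I will use the existing control and correct as usual.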